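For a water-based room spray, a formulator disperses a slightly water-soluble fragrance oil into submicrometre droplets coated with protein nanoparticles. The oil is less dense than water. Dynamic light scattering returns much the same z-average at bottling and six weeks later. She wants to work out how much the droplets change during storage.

Ripening shrinks small droplets and enlarges big ones. Light scattering pools their signals into an average, which cannot specify width, so broadening may go unnoticed. We therefore need separation. Under centrifugal acceleration a, buoyancy balances drag: πd³Δρa/6 = 3πηdv, for diameter d, density difference Δρ, aqueous viscosity η and creaming velocity v. Hence d = √[18ηv/(Δρa)].

Measure velocities by analytical centrifugation, initially and weekly, and overlay the resulting volume-weighted distributions. Widening beyond replicate scatter, or a second population, reveals coarsening. Evidence for hidden growth comes from copolymer stabilisers, so this measurement must decide the matter for proteins.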